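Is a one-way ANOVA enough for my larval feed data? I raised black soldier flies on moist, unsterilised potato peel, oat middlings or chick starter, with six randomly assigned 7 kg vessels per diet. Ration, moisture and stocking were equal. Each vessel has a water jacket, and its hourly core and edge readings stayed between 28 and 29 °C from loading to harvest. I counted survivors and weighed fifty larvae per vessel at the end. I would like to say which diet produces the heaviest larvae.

Yes, provided that you analyse one value per vessel.

With kilograms of damp feed, I would normally ask whether the diets had heated themselves at different times. That can happen in ordinary boxes in a shared room, and a harvest reading will not reveal it. Your core and edge readings stayed within one degree for the whole run, however, so unequal heating is not a plausible explanation here. You need no temperature correction or extra cooling experiment.

1. Average the fifty weights from each vessel. This gives eighteen observations, six per diet. Larvae that shared a vessel are not independent replicates, and entering them as such would overstate your precision.
2. Plot those eighteen means by diet. Look for entry errors and for obvious differences in spread.
3. Fit the one-way ANOVA with diet as the factor. The F statistic is the between-diet mean square divided by the residual mean square, with 2 and 15 degrees of freedom.
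4. Inspect the residuals. If spread increases with the mean, try log weights. If variances remain clearly unequal, switch to Welch's ANOVA.
5. Compare pairs of diets with Tukey's procedure, or Games-Howell after Welch's ANOVA. Give each difference in milligrams with its 95% confidence interval, so readers can judge whether it matters.
6. Report survival for each diet, again using vessels as replicates. A diet can produce a few heavy survivors, so it also helps to give total biomass, estimated as survivor count multiplied by mean weight.

You can then read a clear weight difference as an effect of diet at 28 to 29 °C. If the interval between the top two includes zero, say that your data do not distinguish them. Put the jackets and the recorded temperature range in your methods, along with ration, moisture and stocking density, so that others know which conditions the ranking applies to.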